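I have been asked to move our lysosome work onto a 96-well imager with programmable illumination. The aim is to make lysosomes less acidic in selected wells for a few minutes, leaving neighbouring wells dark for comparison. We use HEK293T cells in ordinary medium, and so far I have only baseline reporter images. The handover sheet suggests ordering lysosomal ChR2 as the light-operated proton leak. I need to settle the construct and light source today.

Nothing in these wells stops V-ATPase, and that decides my order. ChR2 passes protons, yet it acidifies lysosomes while the pump runs and alkalinises them only under pump blockade. My lit wells would shift the wrong way.

I need lysosomal NpHR3.0, the chloride pump, and a 594 nm source. I will coexpress lysosomal pHluorin, image with dim 488 nm light, and look for brightening over one to three minutes. The evidence behind this is limited, so I will verify that rise against illuminated wells lacking the opsin before filling whole plates.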